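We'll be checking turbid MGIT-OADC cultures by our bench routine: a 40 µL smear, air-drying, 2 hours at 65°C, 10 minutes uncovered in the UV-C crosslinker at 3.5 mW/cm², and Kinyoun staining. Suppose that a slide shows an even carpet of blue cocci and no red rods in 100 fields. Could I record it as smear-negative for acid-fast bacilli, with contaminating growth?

An absence scored after rinsing can mislead if the layer was loose enough to shift. Poured agar, for example, probably sweeps some antimicrobial peptides away from where bacteria made them. Broth smears held only by heat and albumin lose many of their mycobacteria during staining, and can read falsely negative.

Your routine, though, already gives the albumin in OADC the UV-C dose that makes it adhesive, and an unbroken carpet of cells would show that the film had stayed. Read the slide in the ordinary way. No smear excludes small numbers of mycobacteria, but you can record it as you propose and follow your normal procedure for contaminated tubes.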